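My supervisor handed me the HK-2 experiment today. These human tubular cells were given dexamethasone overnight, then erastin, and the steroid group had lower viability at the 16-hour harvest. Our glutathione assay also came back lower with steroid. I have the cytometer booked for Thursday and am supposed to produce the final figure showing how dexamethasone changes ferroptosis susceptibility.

I must add later harvests, at 24 hours and onward until control death is extensive, without changing pretreatment. For each time and replicate, I'll divide steroid-plus-erastin viability by vehicle-plus-erastin viability. A shift from below 1 to above 1, backed by a treatment-by-time interaction, means reversal. Repeating our endpoint would miss that. Receptor-driven ferritin induction may restrict iron enough to outweigh the glutathione loss, so I'll measure ferritin, labile iron and glutathione in both phases. The evidence covers one line, and iron's role is correlative, so I'll challenge any protection with iron repletion.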